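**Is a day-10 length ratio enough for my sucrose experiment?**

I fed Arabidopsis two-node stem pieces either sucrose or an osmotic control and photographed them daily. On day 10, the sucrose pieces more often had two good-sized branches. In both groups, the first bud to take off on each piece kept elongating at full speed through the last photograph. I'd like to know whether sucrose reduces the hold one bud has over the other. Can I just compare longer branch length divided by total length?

**Accepted answer**

Comparing that final ratio, the relative growth index, is standard, though it is blind to timing. It misleads when the leading branch quits and a previously suppressed bud closes the gap. Your leaders never slowed, so the second branches grew against an active competitor and that explanation is ruled out.

Go ahead with day 10. Include pieces with a bud exceeding about 2.5 mm/day, and give the percentage qualifying in each treatment. Values nearer 0.5 with sucrose can be read as weaker competition, with no further experiment needed.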